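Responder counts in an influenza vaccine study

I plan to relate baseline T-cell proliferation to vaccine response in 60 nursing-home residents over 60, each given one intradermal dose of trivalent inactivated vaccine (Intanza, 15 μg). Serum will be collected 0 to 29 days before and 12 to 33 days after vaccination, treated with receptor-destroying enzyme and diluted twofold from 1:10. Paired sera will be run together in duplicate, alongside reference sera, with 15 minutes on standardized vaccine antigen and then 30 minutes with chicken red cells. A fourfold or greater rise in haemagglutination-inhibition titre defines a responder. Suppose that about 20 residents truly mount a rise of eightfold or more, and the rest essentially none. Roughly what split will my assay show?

Your sampling window is the first thing I would weigh, since titres are not constant between days 12 and 33. These residents will mostly be making recall responses, which are well advanced by day 12, peak at roughly two to four weeks and decline over months. A true eightfold rise would have to be sampled at less than half its height to fall below fourfold. That might happen in an occasional slow responder bled early, but hardly in most. Baseline titres should barely move over 29 days unless an infection intervenes.

Among the reagents, receptor-destroying enzyme removes nonspecific serum inhibitors, but if left active it can also strip sialic acid from the red cells and mimic inhibition. The usual heating at 56 °C, which I take to be part of your treatment, prevents that. The chicken cells can themselves be agglutinated by some human sera, hiding low titres. Serum-only wells reveal this, and adsorption with red cells removes it, so it should not shift your count appreciably.

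The antigen also has to bind those cells. Many recent H3N2 viruses agglutinate chicken cells poorly, but standardizing your vaccine antigen to working haemagglutinating units establishes that it does. Fifteen minutes with serum and 30 minutes for settling are workable times, and any modest effect on absolute titre is shared by paired sera run together. The remaining reading error is usually within one twofold dilution, whereas turning no rise into fourfold, or eightfold into twofold, takes two.

You should see roughly 20 responders and 40 non-responders, give or take a few. Your two groups lie far enough either side of the cutoff that neither the sampling window nor the handling should materially change that split.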